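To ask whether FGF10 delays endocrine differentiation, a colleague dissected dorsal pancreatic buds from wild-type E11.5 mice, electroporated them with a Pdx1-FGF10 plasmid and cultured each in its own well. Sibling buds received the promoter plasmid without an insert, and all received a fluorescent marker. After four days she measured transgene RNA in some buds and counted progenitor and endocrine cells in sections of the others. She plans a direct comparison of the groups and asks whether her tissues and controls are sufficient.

Her design is sufficient for this question.

The construct does call for a wider survey when a whole embryo carries it. There, weak and normally fleeting Pdx1 activity in the lung can persist, apparently because FGF10 preserves the cells responsible. Roughly half of founders develop lung malformation, sometimes in a lone lobe, so every lobe must be sampled and lung cannot serve as a negative.

Here, however, the DNA entered pancreatic buds after they had been removed from wild-type animals. No lung cell received it, and no lung shared the medium. Examining the donors' lungs would add nothing, and she can finish in the ordinary way.

1. She should confirm delivery from the fluorescent marker and exclude damaged or poorly transfected buds by the same criteria in both groups.
2. She should verify expression with transgene-specific RT-PCR on DNase-treated RNA. Reactions without reverse transcriptase matter because leftover plasmid can give a band.
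3. She should keep the empty-vector buds as negatives. Unlabeled cells inside a treated bud are unsuitable, since secreted FGF10 can reach them.
4. She should count evenly spaced sections through each bud with the group labels hidden, because electroporation is patchy.
5. She should divide endocrine cells by total epithelial cells to obtain one fraction per bud, and do the same for progenitors. Reporting absolute counts as well will show whether a lower endocrine fraction merely reflects more epithelium.
6. She should compare the groups with the bud as the experimental unit, accounting for litter or culture day, and report the difference with a confidence interval.

Fewer endocrine cells alongside retained progenitors would support restrained differentiation in these cultures. A later time point would help distinguish a delay from a lasting block.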